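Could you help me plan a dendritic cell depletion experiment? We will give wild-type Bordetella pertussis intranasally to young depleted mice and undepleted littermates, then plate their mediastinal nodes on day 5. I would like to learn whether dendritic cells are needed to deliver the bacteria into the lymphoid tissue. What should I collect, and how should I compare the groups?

First establish whether bacteria get inside in your controls. At this time point, some pertussis strains with active pertussis toxin produce a hundred or more node colonies per mouse, while microscopy places them solely on the capsule or in adjoining tissue. Your colony counts could therefore change without any change in entry.

1. Allocate matched day 5 nodes from both groups to either plating or imaging.
2. Label cryosections with pertussis antiserum, anti-B220, anti-CD3 and DAPI. Score intact organisms, since antiserum also binds debris.
3. Scan complete sections at 40×, keeping separate counts for B-cell zones, T-cell zones, the capsular margin and attached tissue.
4. Spread sections through the node. For each group, multiply colonies per node by the proportion of its volume examined. If interior bacteria would give only a couple of sightings, examine more.

If well-sampled controls show only marginal bacteria, describe them as mainly peripheral and treat any colony difference as a change in viable node-associated bacteria. If controls show entry, test the effect of depletion on interior counts per volume imaged.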